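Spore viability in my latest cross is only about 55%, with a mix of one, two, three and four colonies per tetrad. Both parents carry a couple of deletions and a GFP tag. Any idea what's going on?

My first bet is random spore death from overdigestion or an old culture, followed by a chromosome problem in one parent. Synthetic lethality between two unlinked deletions would only lower viability to 75%.

Score the markers in the survivors you already have, and look at the empty positions under the microscope.

- If all genotypes are equally affected and the dead spores remain single cells, suspect handling. Use a fresh culture, halve the digestion, and dissect onto fresh YPD beside a wild-type control.
- If colony sizes vary widely and markers depart from 2:2, suspect a diploidised parent, giving a triploid, or aneuploidy. Check DNA content by flow cytometry and return to an earlier stock.
- If particular genotypes are missing, suspect several interactions, remembering that the GFP fusion may be partly defective. Try 25°C or cover one deletion with a plasmid.
- If unrelated markers appear linked, with excess tetrads having four, two or no survivors, suspect a translocation, especially after Cre/lox marker recycling. Rebuild that parent.

Cross each parent to a wild type of the same background and dissect 20 tetrads, expecting about 90% viability. One bad cross identifies the faulty parent, while two good ones point to an interaction or mismatched backgrounds.

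If you only need the strain, dissect more, choose from four-spore tetrads segregating 2:2, and backcross once.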